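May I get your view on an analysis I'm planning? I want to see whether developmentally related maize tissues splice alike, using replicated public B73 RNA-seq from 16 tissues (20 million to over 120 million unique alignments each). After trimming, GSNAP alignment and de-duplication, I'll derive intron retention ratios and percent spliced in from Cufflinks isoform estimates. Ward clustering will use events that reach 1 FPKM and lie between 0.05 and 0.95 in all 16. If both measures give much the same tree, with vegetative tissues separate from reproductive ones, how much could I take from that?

The sixfold range in depth is the first thing to weigh, because shallow libraries give noisier isoform estimates and can miss minor forms. To create the proposed tree, though, depth would have to track the vegetative and reproductive division and shift many ratios consistently, by more than the tissues really differ. The design works against this. Both measures are ratios within a sample, and requiring 1 FPKM and values between 0.05 and 0.95 in every tissue removes the detection failures most sensitive to depth. At 20 million fragments, a 2 kb transcript at 1 FPKM still has roughly 40 fragments. Individual events near the threshold will be imprecise, but across many events this should mostly lengthen branches without producing a coherent developmental split. Subsampling to 20 million before de-duplication would be a simple confirmation.

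Agreement between the two measures also deserves proportionate weight. They come from the same reads and Cufflinks estimates, so they are not independent replications. Their agreement still shows that the pattern is not peculiar to one measure of splicing.

Public libraries can also differ in preparation, which particularly affects intron retention through unspliced nuclear RNA. This would change the reading only if protocol or source study coincided with the tissue groups. Nothing described indicates that, the metadata can readily show it, and a matching exon inclusion tree makes precursor contamination alone a less likely explanation.

The result would reasonably support the conclusion that developmentally related B73 tissues have similar splicing profiles, with a broad distinction between vegetative and reproductive tissues. That conclusion applies to quantitative shifts in events expressed and alternatively spliced in all 16 tissues, since the filter excludes tissue-specific genes and complete switches. The main division merits more confidence than the fine branching order, and the tree would not by itself show that splicing drives tissue identity.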